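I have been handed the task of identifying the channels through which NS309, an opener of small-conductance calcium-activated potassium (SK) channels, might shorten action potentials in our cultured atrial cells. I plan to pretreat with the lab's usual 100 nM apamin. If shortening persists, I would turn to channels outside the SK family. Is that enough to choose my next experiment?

An opener can enhance whatever current a blocker spares. Retigabine takes cloned Kv7.3/Kv7.5 above baseline despite 10 µM XE991, presumably through Kv7.5's low blocker sensitivity. That result varies by laboratory, and my drug pair might behave differently, so I will check directly. At fixed voltage and internal calcium, I will record SK current in vehicle, in apamin until block stabilizes, and in apamin plus NS309. If current recovers, SK stays on my list. If it remains essentially blocked while action potentials shorten, I will look elsewhere.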